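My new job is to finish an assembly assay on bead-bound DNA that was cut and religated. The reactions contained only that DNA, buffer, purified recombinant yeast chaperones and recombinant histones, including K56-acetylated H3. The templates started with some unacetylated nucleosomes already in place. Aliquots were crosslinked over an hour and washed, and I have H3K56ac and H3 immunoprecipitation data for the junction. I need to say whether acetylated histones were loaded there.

Could the mark have vanished after loading? That is a concern at repaired breaks in living yeast, where sirtuins seem to remove it fast enough to hide deposition unless nicotinamide is present. These tubes contain defined components, with no sirtuin or NAD+, so an inhibitor would have nothing to block.

I will calculate (H3K56ac IP/input)/(H3 IP/input) as usual and compare each aliquot with time zero. Provided the antibody controls pass, an increase indicates loading of acetylated H3, and an unchanged ratio means that little or none was loaded.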